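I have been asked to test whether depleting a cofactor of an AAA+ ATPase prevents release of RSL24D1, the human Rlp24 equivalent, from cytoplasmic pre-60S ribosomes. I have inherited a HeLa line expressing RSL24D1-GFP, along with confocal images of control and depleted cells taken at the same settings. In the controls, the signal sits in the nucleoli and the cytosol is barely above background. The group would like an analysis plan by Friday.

Can I score the substrate itself? That goes wrong when it is already plentiful in the cytosol, as RPL24C-YFP is in Arabidopsis roots. There the total can fall while the particle-bound pool grows, and I would need a normally nucleolar downstream factor such as YFP-NOG1-1. My control cells have almost no cytosolic signal, however, so stranded protein should stand out. I will keep RSL24D1-GFP, measure mean cytosolic intensity minus background, and read a rise beyond control variation as evidence of impaired release.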